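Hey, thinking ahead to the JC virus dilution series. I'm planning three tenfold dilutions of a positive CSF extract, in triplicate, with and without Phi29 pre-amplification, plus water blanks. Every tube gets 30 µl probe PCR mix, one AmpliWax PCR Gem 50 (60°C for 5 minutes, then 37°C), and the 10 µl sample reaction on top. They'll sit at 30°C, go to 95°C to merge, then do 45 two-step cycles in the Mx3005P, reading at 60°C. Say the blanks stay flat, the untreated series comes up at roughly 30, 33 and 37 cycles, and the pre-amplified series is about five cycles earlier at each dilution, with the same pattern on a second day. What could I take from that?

You could conclude that Phi29 pre-amplification works in your single-tube format and reproducibly gives the PCR roughly 30 times more JC virus target across the range you tested.

Five cycles is 32-fold at perfect doubling. Your untreated series averages about 3.5 cycles per tenfold step, which implies an efficiency a little above 90% and puts the gain at roughly 25- to 30-fold. Getting the same shift at every dilution means the enrichment is about proportional to input. The flat blanks argue against contamination or nonspecific probe signal, and the second day shows that it wasn't a lucky run.

I did wonder about the wax, since it ends up on top of the reaction and the Mx3005P reads from above. To account for your result, though, it would have to favour the pre-amplified tubes by five cycles, and every tube has the same bead and the same volumes. Paraffin is essentially inert in PCR, and it should be molten and clear at your 60°C read, much like an oil overlay. A modest loss of light would affect both series alike. The untreated series also comes up with about the right spacing, which tells you that amplification and detection are working with the wax in place. I wouldn't change the setup.

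For the write-up, I'd say: "Phi29 pre-amplification advanced JC virus detection by about five cycles at each of three tenfold dilutions on two separate days, corresponding to roughly 30-fold target enrichment, with no signal in water blanks." If you later want to quote a detection limit, extend the dilutions until replicates start dropping out and compare the hit rates with and without Phi29.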